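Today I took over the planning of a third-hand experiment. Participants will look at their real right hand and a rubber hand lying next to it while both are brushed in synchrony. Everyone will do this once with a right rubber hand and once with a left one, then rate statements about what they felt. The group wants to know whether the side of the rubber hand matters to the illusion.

My first impulse is to average the questionnaire, but what would each statement do with the left hand? Ownership should fall. Touch on both hands may stay about as strong, given that the real hand is in view. Mixing a rating that moves with one that barely moves could cost me about half my power. The scoring is therefore my most important decision.

1. I will keep four separate scores: owning the rubber hand, owning two hands, duplicated touch and disowning the real hand.

2. I will record my predictions beforehand. The left hand should lower ownership with little change in touch. Strong touch ratings there will not mean that it is owned or that the control failed.

3. Ownership will be primary. I will include "The rubber hand felt like my hand," because anyone might deny having two right hands while looking at a left one. For each person's right-minus-left difference, d, the paired test is t = mean(d)/(SD(d)/√n).

4. Before saying that ownership and touch come apart, I will subtract each person's touch difference from their ownership difference and test that against zero. To call touch unchanged, I need an equivalence test with bounds chosen in advance.

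5. I will check ownership independently by threatening the rubber hand and comparing skin conductance responses between conditions.

6. I will recruit for the weakest effect I need. That means about 25 people for ratings but roughly 50 for skin conductance, subject to a pilot.

7. I will compare ratings of simultaneous and alternating touch to see whether the sensation is really doubled. I will also confirm that the real hand still feels owned, since evidence on that is mixed.

The expectation of preserved touch rests on little evidence. Its confidence interval will tell me how large a side effect my own data allow.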